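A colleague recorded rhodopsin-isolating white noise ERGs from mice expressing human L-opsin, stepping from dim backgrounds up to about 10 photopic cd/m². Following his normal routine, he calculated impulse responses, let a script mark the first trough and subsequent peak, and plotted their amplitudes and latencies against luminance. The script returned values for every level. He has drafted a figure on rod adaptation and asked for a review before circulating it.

The bright end of this figure may not describe the rod waveform at all. Between about 2.5 and 10 cd/m², rhodopsin isolation in these mice can produce a reversed cone-like response, only slightly smaller than that evoked through L-opsin. It rises near 15 ms and dips near 40 ms. His script would accept that dip as the rod N1, normally near 32 ms, and return believable but false numbers. He needs to establish each trace's polarity first.

He should assemble two rhodopsin-isolating and two L-opsin-isolating recordings per luminance at the same mean chromaticity, adding a steady-background recording for noise. All should be cross-correlated with the relevant pigment's excitation. A single LED is an unsafe reference because it may move opposite to that excitation.

The decisive step is to overlay each rhodopsin response on the processed noise, the dimmest rod response and the negated L-opsin response for that luminance. Any similarity score must retain its sign, since r² rates a waveform and its mirror image equally. Only levels with the normal rod shape should remain in the curves. Inverted traces belong in a separate display, as recorded. Flipping them would disguise them, while entering zeros would imply that nothing responded.

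He can then remeasure the remaining levels, referring N1 and the late trough N2 to the first 6 ms, P1 to N1, and latencies to zero lag. He should also correlate repeats sample by sample, treating the region around 2.5 cd/m² cautiously because reproducibility can collapse there.

An inversion would not by itself condemn his calibration, as a small silencing error is unlikely to generate so large a response. Signalling through horizontal cells is one unproven explanation, and mistaken pigment spectra or pre-retinal filtering remain possible. Not every laboratory finds the same pattern, so he should let his own traces determine whether there is a cutoff and where it lies.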